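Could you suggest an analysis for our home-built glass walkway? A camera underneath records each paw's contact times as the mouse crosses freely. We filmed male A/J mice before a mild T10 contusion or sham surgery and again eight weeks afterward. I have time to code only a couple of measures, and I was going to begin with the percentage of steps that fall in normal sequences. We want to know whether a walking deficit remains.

Code paw support first. Healthy A/J mice already step irregularly, scoring around 50%, and place their paws abnormally, so those measures can hide a mild injury whichever camera records them.

Make girdle support primary: 100 × frames with only both forepaws or only both hindpaws down / all frames analyzed. Make the percentage with all four down secondary. Average at least three uninterrupted crossings per session, then compare injured and sham mice two-sided, accounting for speed and preoperative values. Evidence for this ranking is limited, so confirm it on your rig.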